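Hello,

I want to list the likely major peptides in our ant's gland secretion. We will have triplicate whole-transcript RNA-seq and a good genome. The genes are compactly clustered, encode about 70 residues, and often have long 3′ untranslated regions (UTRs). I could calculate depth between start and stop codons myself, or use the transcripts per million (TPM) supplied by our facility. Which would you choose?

Hello,

The facility's number adds up more than you are asking about, and a broad sum can be dominated by an irrelevant member. Soil ecologists face this when "plant pathogen" reads suggest disease pressure on a grass, although the fungus responsible probably lives on moss in the same pot.

For you, the irrelevant member is the UTR. In some ant peptide genes it carries most of the reads, for reasons still unknown, while the coding sequence has few. TPM could therefore put an almost absent peptide among your major ones.

Take your first option. Check the coding boundaries against spliced alignments, then divide aligned coding bases by coding length, counting overlapping mates once. Normalise within samples and rank the means. Keep the facility's TPM for comparison, and open the coverage for each leading gene. Look for reads across the mature peptide, and where UTR reads explain a disagreement, follow your own ranking.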